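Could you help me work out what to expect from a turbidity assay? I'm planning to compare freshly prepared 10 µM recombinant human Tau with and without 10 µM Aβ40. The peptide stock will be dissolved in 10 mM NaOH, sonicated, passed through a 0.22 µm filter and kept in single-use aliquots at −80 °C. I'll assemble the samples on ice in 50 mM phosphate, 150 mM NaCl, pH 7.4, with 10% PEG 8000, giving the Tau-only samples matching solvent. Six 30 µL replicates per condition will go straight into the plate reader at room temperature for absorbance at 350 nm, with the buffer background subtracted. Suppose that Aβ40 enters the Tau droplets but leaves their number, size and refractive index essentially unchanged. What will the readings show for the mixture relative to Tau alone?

The mixture should give essentially the same A350 as Tau alone, with both above the buffer background. Turbidity depends on droplet number, size and refractive index contrast, and you are supposing that none of these changes.

Aβ40 could add scattering if it formed sizeable aggregates of its own, but that is unlikely here. An alkaline, filtered, single-use stock carries few seeds, and unagitated 10 µM Aβ40 generally takes hours or longer to aggregate appreciably. Even with PEG, assembly on ice and immediate reading leave too little time, and the peptide amounts to only about 0.04 mg/mL. The readings should overlap within replicate scatter, even though Aβ40 has entered the droplets.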